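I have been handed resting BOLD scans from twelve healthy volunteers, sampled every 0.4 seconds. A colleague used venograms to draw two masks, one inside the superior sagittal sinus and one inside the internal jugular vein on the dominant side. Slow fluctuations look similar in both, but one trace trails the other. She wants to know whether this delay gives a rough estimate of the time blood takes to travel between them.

Before calling a lag travel time, I should recall when that goes wrong. Between cortical regions, lag most likely reflects local hemodynamic response timing more than blood arrival. A synchronous trigger produces a similar pattern, and individual networks carry it too, so it survives global signal removal. Findings on that vary between labs, and for cortical masks I would check against a stimulus-driven lag map.

But both of these masks lie inside large draining veins. Neither samples a cortical vascular bed responding at its own pace. Blood carries its oxygenation changes from one site toward the other, so the usual transport reading fits.

I will filter both traces to 0.01–0.1 Hz, upsample to 0.2 seconds, and find the τ within ±6 seconds that maximizes corr[jugular(t+τ), sinus(t)]. I will keep peaks above about 0.3, checking that cutoff against a null that accounts for autocorrelation. A positive τ means the jugular follows the sinus. I will report it as approximate venous transit time, with no cortical response correction.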